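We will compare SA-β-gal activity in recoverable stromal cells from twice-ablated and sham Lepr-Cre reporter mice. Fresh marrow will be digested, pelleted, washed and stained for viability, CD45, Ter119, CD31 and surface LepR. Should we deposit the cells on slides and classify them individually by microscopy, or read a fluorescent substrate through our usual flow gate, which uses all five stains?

Comments: An inherited reporter calls for thought whenever cells have had time to change, because a label can mislead about its bearer. Natural killer cells, for example, pick up a T cell marker in co-culture, although ordinary gating works in fresh blood. In sections of repeatedly injured marrow, reporter-bearing adipocytes hold most of the SA-β-gal and p16, and get mistaken for stroma.

That mistake requires adipocytes to be admitted on ancestry. Your gate uses current LepR protein, and mature fat cells largely float off or rupture during preparation. For recoverable stroma, routine flow is sound and counts far more cells.

1. Gate live, single, CD45/Ter119/CD31-negative, LepR-positive cells.
2. Measure the SA-β-gal-positive fraction in each mouse.
3. Compare injured animals with shams.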